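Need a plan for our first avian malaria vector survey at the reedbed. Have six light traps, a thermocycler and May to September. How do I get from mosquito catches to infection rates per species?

Run the traps at fixed positions two nights a fortnight, ideally with CO2. Add gravid traps if possible, since egg-laying Culex have fed and are likelier to be infected.

Freeze catches, identify females and pool unfed and gravid ones in tens by species, trap and date. Store bloodfed females separately, because their parasites may be the bird's. Culex pipiens and torrentium need separating by PCR before pooling.

Extract DNA and run the Hellgren nested cytochrome b PCR with blanks and a positive control. Sequence positives against MalAvi, as it also amplifies Haemoproteus.

Estimate each species' rate and confidence interval by maximum likelihood in PooledInfRate, aiming for 300 to 500 females per common species. Test scarce species individually. Positives show carriage, so follow up likely vectors with salivary gland dissections.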